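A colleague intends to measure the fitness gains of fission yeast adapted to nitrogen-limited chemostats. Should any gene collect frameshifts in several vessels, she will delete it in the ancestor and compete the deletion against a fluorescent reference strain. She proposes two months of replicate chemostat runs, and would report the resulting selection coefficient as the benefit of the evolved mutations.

The plan assumes that a deletion equals an apparent null. That fails for PMR1 in haploid S288c budding yeast, where an evolved start loss improves growth on high-NaCl plates and deletion worsens it. A similar mismatch is possible in her chemostats. She should rebuild one frameshift at its native locus in the ancestor and compare it with the deletion, ancestor and evolved clone under the same nitrogen limitation. Seeing both constructs match the evolved clone would persuade me to accept the deletion. Until then, she should base her fitness estimates on exact reconstructions.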